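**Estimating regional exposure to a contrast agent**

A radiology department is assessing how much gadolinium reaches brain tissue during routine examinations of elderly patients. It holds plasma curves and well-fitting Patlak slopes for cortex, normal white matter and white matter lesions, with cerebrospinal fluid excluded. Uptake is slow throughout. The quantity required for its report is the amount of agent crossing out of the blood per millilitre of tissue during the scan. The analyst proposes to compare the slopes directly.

The proposal is sound. A Patlak slope, PS, combines permeability with vessel surface, and becomes ambiguous when it is used to judge the vessel wall itself. Such work calls for reporting plasma volume (vp) and contrasts both adjusted and unadjusted for it. The direction of vp in lesions and rims must then be checked, since laboratories obtain mixed results. Nor does a contrast removed by adjustment exclude leakier walls, as fewer, wider vessels contain more plasma for their surface.

Here, however, the report requires transfer per millilitre of tissue, which is exactly what PS describes. Gadolinium counts equally whether it entered through abundant walls or permeable ones. Adjusting for vp would remove part of the exposure being measured.

Fit `mmrm(PS ~ region + us(region | id), data = d)` and present the regional means and differences with confidence intervals. To obtain amounts, multiply each patient's PS by the area under their plasma concentration curve over the scan, using consistent units. Label the result as agent transferred per tissue volume.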